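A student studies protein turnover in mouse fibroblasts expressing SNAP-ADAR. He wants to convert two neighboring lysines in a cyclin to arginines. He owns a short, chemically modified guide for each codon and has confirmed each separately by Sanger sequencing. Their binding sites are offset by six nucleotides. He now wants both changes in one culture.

**What should he try first?**

He should put both guides into one transfection mix, each at its validated dose, for example 2 pmol each in 150 µL. He has no reason yet to deliver them on separate days or design a dual-site guide.

**Why need the shared binding sequence not cause competition?**

Serious competition would require one guide to occupy the site much of the time. Short SNAP-ADAR guides seem to leave soon after binding, even when chemically stabilized. The edit persists, so both can act on a transcript in turn. This explanation is inferred from limited evidence in human cells, so he should check his fibroblasts.

**What result should change his plan?**

He should compare the mixture with each guide paired with a non-overlapping, enzyme-recruiting guide at the same total dose. After blocking residual guides with complementary DNA before reverse transcription, he reads each yield as G/(A+G). A drop seen only with the overlapping partner justifies staggering or redesign. A drop with every partner calls for dose titration.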